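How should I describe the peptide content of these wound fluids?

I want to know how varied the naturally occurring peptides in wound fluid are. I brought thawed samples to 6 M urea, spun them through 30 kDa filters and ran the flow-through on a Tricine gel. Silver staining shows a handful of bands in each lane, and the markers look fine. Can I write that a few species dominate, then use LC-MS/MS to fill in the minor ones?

Best answer: Re-extract before you write that. Urea alone recovers wound fluid peptides poorly, so even a complex sample can give few bands. LC-MS/MS cannot fill in what never reached the filtrate, and its list will be shortened too.

Take three 100 µL aliquots of one original fluid. Add 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, to each. Include RapiGest at 0.05% final in one, trifluoroacetic acid at 0.1% in another, and no additive in the third. After 30 minutes at room temperature, spin through buffer-rinsed 30 kDa regenerated cellulose for 30 minutes at 14,000 g. Wash with 100 µL of the matching buffer and pool each wash with its filtrate.

Silver-stain about 22 µL of each on one gel. A richer lane with either additive means extraction was limiting. Choose your buffer by unique peptides identified, because protein counts can hide the difference. The evidence for this recipe is limited, so measure the shortfall in your own fluid. Meanwhile, describe your bands only as what urea alone recovered.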